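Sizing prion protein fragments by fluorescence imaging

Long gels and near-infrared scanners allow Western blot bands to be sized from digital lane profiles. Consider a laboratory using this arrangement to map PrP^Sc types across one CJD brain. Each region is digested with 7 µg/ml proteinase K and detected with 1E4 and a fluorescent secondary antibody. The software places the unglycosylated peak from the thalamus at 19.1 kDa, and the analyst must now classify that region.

Precise sizing cannot settle this assignment, because digestion and antibody determine which fragment is seen. After mild proteolysis, 1E4 may reveal a 19 kDa species in type 1 tissue or tissue containing protease-sensitive abnormal PrP. The analyst should therefore titrate each region up to 100 µg/ml and classify the peak that persists above 25 µg/ml, normally at 50 or more, confirming it with 3F4. Since the effect is only sparsely documented, controls must define the usable doses: type 1 at 21 kDa, type 2 at 19 kDa and no non-CJD signal. Until then, the region remains unclassified.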